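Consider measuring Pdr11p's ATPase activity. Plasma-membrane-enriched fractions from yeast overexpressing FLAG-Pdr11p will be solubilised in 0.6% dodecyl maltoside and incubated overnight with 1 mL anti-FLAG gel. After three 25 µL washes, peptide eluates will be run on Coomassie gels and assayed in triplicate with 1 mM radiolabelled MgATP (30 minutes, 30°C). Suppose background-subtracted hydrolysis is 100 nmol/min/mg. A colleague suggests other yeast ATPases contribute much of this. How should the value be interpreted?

The 100 nmol/min/mg is the total ATPase activity of the eluate and cannot yet be assigned to Pdr11p. The colleague's concern is well founded, because the gel has barely been washed.

Anti-FLAG purification can give clean protein in one step, but only if the unbound extract is removed. A 1 mL gel bed holds very roughly 0.5 to 0.9 mL of liquid within and between its beads. Three 25 µL washes total 75 µL, enough to displace only about a tenth of that. Ordinary washing uses ten or more bed volumes. Most of the trapped extract will therefore still be there when the peptide is added, and will emerge with Pdr11p.

That extract comes from membranes rich in the proton pump Pma1p, along with other ABC transporters and usually some mitochondrial and vacuolar ATPases. Such enzymes can hydrolyse ATP at several to tens of µmol/min/mg. Their survival in detergent varies, but at roughly 10 µmol/min/mg, a contaminant making up just 1% of the protein would supply the entire signal. A dominant Pdr11p band on a Coomassie gel would not exclude this. Subtracting a blank removes spontaneous hydrolysis and free phosphate in the label, while triplicates simply measure the same mixture three times. Vanadate sensitivity would not settle it either, since both Pma1p and ABC transporters respond.

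The purification should be repeated with roughly 10 to 20 mL of detergent-containing wash buffer. An ATPase-dead Pdr11p mutant should be purified alongside it and assayed at matched protein levels, ideally with a mock purification from cells lacking the tagged protein. Activity that persists in those controls belongs to contaminants, and the excess in the wild-type preparation is what can be credited to Pdr11p.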